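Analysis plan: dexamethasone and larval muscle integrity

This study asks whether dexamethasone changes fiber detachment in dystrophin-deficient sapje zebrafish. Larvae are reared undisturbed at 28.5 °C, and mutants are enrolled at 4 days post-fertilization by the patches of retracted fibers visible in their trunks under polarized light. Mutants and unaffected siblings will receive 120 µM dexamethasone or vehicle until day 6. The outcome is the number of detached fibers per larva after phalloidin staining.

Direct fixation can conceal weakness when steroid-treated larvae have fragile fibers that remain attached, probably because the animals swim so little. Such experiments benefit from a final heat challenge. Here, the mutants are enrolled because their fibers already detach under ordinary rearing. There is visible damage for the drug to increase or reduce, so larvae will be fixed directly. Additional stress could push both mutant groups toward maximal scores.

1. Within each clutch, we will randomly assign mutants to drug or vehicle, balancing initial lesion severity. Unaffected siblings will also be randomized. Each group will contain at least 20 larvae across three independent experiments.

2. All dishes will remain at 28.5 °C, with matched density, volume, solvent concentration, and medium changes. Deaths will be recorded daily.

3. On day 6, larvae will be anesthetized in 0.2 mg/mL tricaine and promptly fixed in 4% paraformaldehyde at 4 °C for at least 18 hours. Separate siblings will be used to confirm induction of fbxo32 and trim63a.

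4. Groups will be stained together and imaged over the same somites and depth. Genotypes will be confirmed from head tissue.

5. A scorer working from coded files will count fibers that have recoiled from somite boundaries, leaving curled stumps and gaps. Samples crushed during mounting will be excluded before decoding.

6. Counts will be classed as 0, 1–6, or 7 or more. If the pooled, still-coded counts crowd the highest class, we will subdivide it before unblinding.

7. The primary comparison will be treated versus vehicle mutants by chi-square test, or an exact test if expected counts are small. Unaffected siblings will provide a reference for handling damage.

We will show each experiment separately and report mortality alongside the scores, since losing the worst-affected larvae could mimic a benefit. Conclusions will concern spontaneous detachment in dystrophic muscle.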